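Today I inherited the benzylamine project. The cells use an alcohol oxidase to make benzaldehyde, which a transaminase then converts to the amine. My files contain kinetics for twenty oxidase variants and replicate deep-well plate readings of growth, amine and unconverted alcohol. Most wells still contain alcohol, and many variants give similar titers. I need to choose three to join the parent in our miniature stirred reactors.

That unconverted alcohol makes me want speed, but at reactor flux a fast oxidase could outrun the transaminase and poison the cells with aldehyde. Plates could hide that. I will keep variants with normal growth and roughly parental titer, whatever alcohol remains, and compare kcat × S/(Km + S) over plausible substrate concentrations S. My picks will be the best plate producer, the slowest keeper, and one filling the biggest activity gap. Evidence that slow variants win is slight, so I will let replicated reactor runs decide.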